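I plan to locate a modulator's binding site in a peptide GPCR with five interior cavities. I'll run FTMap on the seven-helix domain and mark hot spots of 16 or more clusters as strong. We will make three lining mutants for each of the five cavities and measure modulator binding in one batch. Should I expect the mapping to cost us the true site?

Your plan resembles a risky one, since it uses a benchmark from soluble proteins on a different kind of target. Benchmarks like that can eliminate real but atypical cases. GPCR allosteric pockets can bind potent ligands at just 7 to 13 clusters, so people who must shortlist should use top-three ranks from FTMap and FTSite.

But the loss requires that low scorers be dropped before an independent test, and you are mutating all five cavities. Your mark decides nothing about what gets measured. The true site may well have a modest count, and its mutants will be assayed anyway. Run the mapping and the fifteen mutants as planned.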